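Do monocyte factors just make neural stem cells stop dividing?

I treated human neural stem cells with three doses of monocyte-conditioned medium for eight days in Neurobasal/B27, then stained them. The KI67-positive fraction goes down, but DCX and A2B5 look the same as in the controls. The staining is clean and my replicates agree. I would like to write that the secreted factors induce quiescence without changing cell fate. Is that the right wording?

That conclusion is premature. Neurobasal/B27 can mask the differentiation response while proliferation still falls, so your KI67 result does not show that the assay could detect a change in fate.

Thaw cells below passage 10 and repeat in KnockOut DMEM/F-12 with 2% B27, alongside Neurobasal/B27. Passage matters because by passages 20–30 the A2B5 response can vanish and the DCX response can weaken.

Give both bases the same conditioned batch at 5%, 12.5% and 25% for eight days. Match each dose with identically incubated cell-free medium, and include a known differentiation inducer in each base. Across independent repeats, fit this for each marker:

percent positive ~ conditioning × basal medium × dose + (1 | experiment)

The interactions tell you whether the response depends on the base. The evidence for masking is exploratory and comes from one line, so this comparison is how you check yours. Meanwhile, report the flat markers as specific to your medium and passage, with masking possible. Trust the null if it persists in low-passage cells across media where the inducer works.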